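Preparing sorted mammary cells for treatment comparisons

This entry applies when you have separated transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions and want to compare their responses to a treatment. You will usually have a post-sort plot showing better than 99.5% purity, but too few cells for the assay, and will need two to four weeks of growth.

Expand both fractions attached in complete medium with serum.

1. Use DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, because this can sustain both phenotypes for around a month.
2. Avoid mammosphere medium here, because attached stem-like cells produce CD24-high epithelial offspring in it within two weeks, and non-stem cells die.
3. Verify CD44, CD24 and morphology weekly and on assay day, because results elsewhere are inconsistent and your line may behave differently.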